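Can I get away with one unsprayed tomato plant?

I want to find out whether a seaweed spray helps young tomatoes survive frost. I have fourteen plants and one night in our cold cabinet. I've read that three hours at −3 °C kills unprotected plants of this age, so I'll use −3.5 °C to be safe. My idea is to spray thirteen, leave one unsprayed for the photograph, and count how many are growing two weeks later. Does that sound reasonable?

Best answer: Randomize seven plants to spray and seven to no spray, and expect some unsprayed survivors. The lethal temperature you read about may rest on one plant, whose death is compatible with up to 95% survival. Even half a degree colder, half your plants might live unaided. Until untreated runs in your cabinet show otherwise, a few sprayed survivors beside one dead control are no evidence of protection. Compare the groups with Fisher's exact test. Seven each will reveal only a very large benefit, so grow more if you can.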